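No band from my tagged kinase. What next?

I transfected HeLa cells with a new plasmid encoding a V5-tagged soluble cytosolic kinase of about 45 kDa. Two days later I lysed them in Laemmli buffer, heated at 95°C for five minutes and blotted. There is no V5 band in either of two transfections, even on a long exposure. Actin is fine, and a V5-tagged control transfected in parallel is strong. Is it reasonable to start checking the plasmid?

Yes, start with the plasmid. Sample temperature deserves suspicion first when the missing protein is very hydrophobic and spans the membrane many times. Those proteins can disappear even after 37°C in Laemmli buffer, so they need a room-temperature attempt before further troubleshooting. Your kinase is soluble and cytosolic, however, and five minutes at 95°C is an appropriate treatment for it.

Sequence the insert and both junctions. Confirm the orientation, the start codon and its Kozak context, and that V5 is in frame. If the tag is C-terminal, make sure the native stop codon was removed. Check that the promoter works in mammalian cells, and verify the concentration and integrity of your DNA preparation.

Your positive control shows that the antibody, blotting and general transfection procedure work. If the plasmid is correct, look for its transcript by RT-qPCR, using DNase-treated RNA and a control without reverse transcriptase. If the transcript is present, consider rapid protein turnover or loss of expressing cells, and try an earlier harvest. Keep heating your samples as usual.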